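It is tempting to read a splicing prediction score of zero as "harmless". Yet damaging variants at branchpoints, the sites needed to cut out introns, can receive just that score, for reasons unknown. Even generous cutoffs miss them, so they must be selected separately, by position.

Proton currents in small immune cells from mouse tumours pose a similar problem. Electrical leak distorts these faint signals, so the standard acceptance tests would probably exclude many real ones, and identity is better established by responses to pH and a blocker. In each case, a common trait has been mistaken for a necessary one.

**Exercise**

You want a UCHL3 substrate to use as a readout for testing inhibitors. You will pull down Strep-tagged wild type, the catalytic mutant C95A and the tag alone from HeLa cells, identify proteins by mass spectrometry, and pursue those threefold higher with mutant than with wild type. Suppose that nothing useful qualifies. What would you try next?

**Solution**

One criterion decides which candidates are ever examined. When some true cases lack the trait it measures, they are all lost, however carefully the experiment is repeated. Here the ratio acts as the prediction score, and substrates that shun the mutant are the branchpoint variants. You could abandon the search with a usable readout already in your data.

Whether such substrates exist has to be learned by experiment. Qualitative blots show that wild-type UCHL3 recovers Ku80, an in vitro substrate, whereas C95A recovers free ubiquitin, which probably obstructs its active site. As with branchpoints, you need a second route onto the shortlist.

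Compare wild type directly with the tag control, starting at twofold enrichment and a 5% false discovery rate. Retain reproducible binders even if C95A shows none of them. Then purify each candidate in its ubiquitylated state, strip its partners with 1 M NaCl, incubate with recombinant UCHL3 or tag alone, and blot. A substrate should lose ubiquitin only with the enzyme.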